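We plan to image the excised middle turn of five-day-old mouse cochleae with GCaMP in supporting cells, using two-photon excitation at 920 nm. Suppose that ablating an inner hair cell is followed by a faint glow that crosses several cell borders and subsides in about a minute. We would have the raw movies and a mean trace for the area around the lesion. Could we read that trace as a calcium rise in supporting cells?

Begin with what the detector collects. The raw change in a region is

ΔF(measured) = ΔF(indicator) + ΔF(tissue).

Reading the trace as calcium assumes that the last term is negligible. Yet excised mouse cochlea can brighten after ablation with no indicator present, for reasons that remain uncertain.

Timing cannot separate the terms, since the tissue response and averaged GCaMP responses both last about a minute. Nor can the purinergic blocker PPADS, which also reduces intrinsic activity, although that is not established for the immediate response.

Leaving out the indicator does separate them, because it sets the indicator term to zero. With matched conditions,

ΔF(indicator) ≈ ΔF(GCaMP tissue) − ΔF(indicator-free tissue).

So ablate several middle-turn sites in about three indicator-free five-day-old mice, keeping the settings and analysis identical. Compare raw changes, because ΔF/F0 would divide the two groups by different baselines. The estimate comes from different animals, so a small remainder means little.

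If the control brightening is negligible, read your trace as calcium. If it is appreciable, include indicator-free tissue in every condition, analyse only verified expressing cells, and call only the clear excess calcium.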